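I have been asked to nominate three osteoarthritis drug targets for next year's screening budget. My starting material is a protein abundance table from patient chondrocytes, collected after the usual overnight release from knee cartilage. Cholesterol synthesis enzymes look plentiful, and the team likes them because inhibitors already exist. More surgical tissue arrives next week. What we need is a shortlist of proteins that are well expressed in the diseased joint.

I cannot rank from this table yet. Isolation alone can push those enzymes up severalfold in living cells, so we could spend a year chasing our own preparation. A quicker digest with translation inhibitors would still lose short-lived candidates. Next week I will fix the fresh cartilage first (0.1% paraformaldehyde, 2 hours, 4°C), wash it, and only then apply pronase and collagenase. I should still recover cells and quantify some 7,000 proteins by LC-MS/MS. The shortlist will come from that closer approximation of the joint.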